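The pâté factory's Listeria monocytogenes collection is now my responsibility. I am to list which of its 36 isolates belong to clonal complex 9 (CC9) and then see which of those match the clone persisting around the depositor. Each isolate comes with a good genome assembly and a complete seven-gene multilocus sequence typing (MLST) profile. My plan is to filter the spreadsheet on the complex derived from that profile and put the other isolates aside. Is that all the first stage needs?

A clonal complex is defined by seven housekeeping genes, whatever accessory genes an isolate happens to carry. So I need to consider what an entry other than CC9 in this spreadsheet rests on.

Putting isolates aside goes wrong when the entry means only that a CC9 qPCR was negative. That assay detects the accessory gene lmo1118. Near-identical members of a CC9 clone can differ in whether they carry it, and those without it test negative while remaining CC9.

My entries come from complete MLST profiles, which are the defining genes themselves. An isolate without lmo1118 gets the same assignment as its sibling with the gene, regardless of how or when the difference arose. Each isolate that my filter removes has therefore been positively identified as something else.

The plan stands. I will filter on CC9, put the rest aside, and compare the retained genomes with the depositor clone by whole-genome MLST to produce the list of matches.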